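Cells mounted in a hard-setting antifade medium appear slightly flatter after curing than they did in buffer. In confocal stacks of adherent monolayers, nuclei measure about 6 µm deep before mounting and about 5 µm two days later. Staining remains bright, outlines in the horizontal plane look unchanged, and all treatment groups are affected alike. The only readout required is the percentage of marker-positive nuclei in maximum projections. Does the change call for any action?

No action is needed. Hard-setting media lose water and shrink as they cure, and cells attached to glass flatten mainly in depth, so a change from 6 to 5 µm is unsurprising. Part of the difference may also be optical, because the refractive index of the mountant differs from that of buffer and alters apparent depth.

A maximum projection discards depth anyway. With bright staining, unchanged outlines and all groups affected alike, the percentage of positive nuclei should be unaffected. Carry on with the same curing time, acquisition settings and positivity threshold across groups, and make sure each stack covers the full depth of the nuclei.

If you later need nuclear height, volume or 3D shape, image in buffer or use a non-setting glycerol mountant with a spacer.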